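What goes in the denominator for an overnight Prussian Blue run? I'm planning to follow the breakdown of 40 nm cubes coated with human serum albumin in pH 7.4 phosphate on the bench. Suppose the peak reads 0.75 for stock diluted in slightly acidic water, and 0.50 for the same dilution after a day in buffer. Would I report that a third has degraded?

No, that overstates it. Within seconds of meeting the phosphate, these particles show a blue-shifted peak about a fifth lower, through a reversible acid-base change. Dividing by the water value counts that drop as decomposition.

Read the buffered sample at 690 nm straight after mixing, keep its pH constant, and calculate 100 × later absorbance / first absorbance. If those readings were 0.60 at the start and 0.50 next day, you would have 83% remaining, a loss of one sixth since mixing. Put the fresh buffer reading in your denominator.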